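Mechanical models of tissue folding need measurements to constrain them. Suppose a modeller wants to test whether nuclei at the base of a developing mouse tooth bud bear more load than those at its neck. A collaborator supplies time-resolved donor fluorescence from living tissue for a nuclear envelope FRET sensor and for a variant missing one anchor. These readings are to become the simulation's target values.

Give the model relative differences within the full-length sensor. Anchorless variants usually have shorter lifetimes, but limited evidence shows reversals at mouse embryonic nuclear envelopes, where subtraction would suggest compression without establishing it.

Estimate the fast decay, probably autofluorescence, from the whole field, fix its lifetime for each nucleus, and retain only the slower one. Confirm that a donor-only reference reads longest. Adopt the variant as baseline only if it localises correctly, stays constant between regions and has the shorter mean, and if relaxing actomyosin moves the sensor towards it.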